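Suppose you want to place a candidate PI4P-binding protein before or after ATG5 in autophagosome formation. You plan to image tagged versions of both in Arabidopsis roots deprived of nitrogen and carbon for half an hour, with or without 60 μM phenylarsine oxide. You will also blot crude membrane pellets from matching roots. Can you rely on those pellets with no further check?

For revealing protein that the microscope misses, yes. Under this treatment ATG5 loses most of its puncta and looks cytosolic, yet it builds up in the pellet with its total unchanged. Your candidate may or may not do likewise, so blot lysate, supernatant and pellet for both, alongside PIP2;7 and UGPase as membrane and soluble markers.

For claiming recruitment, you need more, because aggregates sediment too. Prepare fed and starved roots, each with and without drug. Give half of each cleared lysate 1% Triton X-100 before the 20-minute spin at 137,000 × g, and confirm that PIP2;7 is released. A signal in treated roots that requires starvation and dissolves in detergent shows membrane association, though it cannot tell you which membrane. A signal failing either test does not support recruitment. Also measure ATG8 lipidation on a separate urea gel.

Now, what about your ordering? If images and pellets disagree for either protein, you show both, add the lipidation result, and draw no arrow between the candidate and ATG5.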